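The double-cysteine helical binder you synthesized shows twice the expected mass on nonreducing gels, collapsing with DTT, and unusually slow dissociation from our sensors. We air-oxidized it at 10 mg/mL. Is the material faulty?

The synthesis is probably fine. You have most likely made a disulfide-linked dimer during oxidation, because 10 mg/mL strongly favors bonding between chains. Collapse with DTT fits this, and so does the slow dissociation, since a dimer can hold two immobilized targets at once. Don't report those kinetics as the monomer's affinity.

Assuming the cysteines are meant to pair within one chain, you can usually rescue the batch:

1. Reduce it with 20 mM DTT at pH 8 for an hour, adding 6 M guanidine if it is poorly soluble. Check by LC-MS that you have the expected reduced mass, which tests the synthesis directly.
2. Remove the DTT by reversed-phase HPLC or desalting under acidic conditions.
3. Add the material slowly to 0.1 M ammonium bicarbonate, pH 8, to a final 0.05 to 0.1 mg/mL. Stir in air for 12 to 48 hours, following the loss of free thiol with Ellman's reagent.
4. Acidify and purify by HPLC, concentrating only once oxidation is complete.
5. Confirm a mass 2 Da below the reduced monomer and a single monomer peak by size exclusion. Cap gel samples with N-ethylmaleimide before heating to prevent disulfide scrambling.
6. Repeat the kinetics with low target loading, since even a little residual dimer adds a slow tail.

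If dimer persists, oxidize with 1 mM reduced and 0.2 mM oxidized glutathione, which lets incorrect bonds reshuffle. If oxidation is merely slow, add 10% DMSO. Dimer that dominates even under dilute redox conditions suggests that the helices self-associate or the cysteines are poorly placed, so try 2 M guanidine before redesigning. If the cysteines were intended as labeling handles, simply reduce and conjugate or cap them.

For a quick check with your present batch, immobilize the binder and flow monomeric target over it. Faster dissociation in that orientation supports avidity.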